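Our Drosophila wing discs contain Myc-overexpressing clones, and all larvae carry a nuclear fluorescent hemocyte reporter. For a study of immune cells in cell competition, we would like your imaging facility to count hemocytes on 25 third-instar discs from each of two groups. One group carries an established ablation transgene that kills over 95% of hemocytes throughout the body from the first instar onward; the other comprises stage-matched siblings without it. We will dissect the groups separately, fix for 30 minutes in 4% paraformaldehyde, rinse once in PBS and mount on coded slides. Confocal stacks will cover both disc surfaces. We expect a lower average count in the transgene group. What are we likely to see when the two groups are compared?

I start with the size of the expected effect. The transgene removes over 95% of hemocytes throughout the body, so if disc counts follow supply, they should fall about twentyfold. I need to see whether anything could erase that gap.

Could a protected population remain on the discs? That would worry me if ablation were late or confined to circulating cells, but it is body-wide and starts in the first instar. Dying cells around the Myc clones might attract the survivors, making the local reduction smaller than the overall one. To close the gap, though, the discs would have to capture over twenty times their usual share of the population, and the sibling discs carry the same attracting clones.

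Next I consider handling. Hemocytes released during dissection can stick to tissue, and one rinse after fixation won't reliably remove them. A shared dish could transfer sibling cells onto ablated discs, but the groups are dissected separately. Any stray cells therefore come from larvae of the same group, and the siblings have far more to shed. This limits what I could say about active recruitment, but it preserves the direction of the comparison.

Might I count dead cells? Fluorescent debris can linger when few phagocytes remain. However, killing begins days before dissection, before most of the population's expansion, and fragments are generally distinguishable from whole nuclei in confocal stacks. The nuclear label also helps me separate clustered cells. Covering both surfaces avoids missing one side, while stage matching and coded slides deal with developmental delay and scoring bias.

That leaves the possibility that control counts are too low to show a fall. I don't know the baseline, and I expect it to be patchy. Even at two hemocytes per disc, though, I would be comparing about 50 cells in total with a handful, which leaves room for considerable scatter. The controls would have to be almost empty to hide the effect, and the count itself would reveal that.

I expect a clearly lower average in the transgene group, with many discs carrying no hemocytes or very few, and higher, more variable counts in the siblings. I would go ahead as planned.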